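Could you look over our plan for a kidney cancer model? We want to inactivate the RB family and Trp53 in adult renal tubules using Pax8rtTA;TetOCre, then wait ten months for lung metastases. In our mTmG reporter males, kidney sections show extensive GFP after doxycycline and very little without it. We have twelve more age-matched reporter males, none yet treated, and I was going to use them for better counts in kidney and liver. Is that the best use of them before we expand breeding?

Keep six of those males off doxycycline entirely and collect their thymi. This driver combination recombines thymic epithelium without induction, even when a target such as the oviduct shows no leak. Aiming it at the kidney does not change that. RB family loss in those cells releases E2F and raises Foxn1, and the resulting overgrowth can fatally impair breathing by about two months. Better kidney and liver counts would give you no warning.

I would organize the work like this.

1. Build the necropsy list around where your mutations could cause disease, as well as where the driver is expressed or known to leak. Keep kidney and liver, add thymus, and include the reproductive tract if you later use females.
2. Give the other six males your established kidney induction regimen, house the groups apart, and take identical tissues from both. Treated thymus alone cannot tell you whether labeling needed the drug.
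3. Co-stain thymic sections for keratin or EpCAM. For each mouse, divide GFP-positive epithelial cells by total epithelial cells. Thymocytes so outnumber them that a whole-organ percentage would look trivial.
4. Give each organ its own verdict. I expect thymic GFP in both groups, although the published evidence is slim and your sections will show its extent in your colony.
5. If you see it, breed a small cohort of the full cancer genotype, with and without doxycycline, before expanding. Do this even if the reporter thymi are of normal size, since GFP does not drive growth. Monitor breathing, euthanize animals that labor, and compare thymus weight and histology with Cre-negative littermates out to ten months. Histology also keeps you from blaming breathlessness on lung metastases.
6. If the thymus overgrows, restrict this model to early renal lesions or validate a different kidney driver for the metastasis work. A gentler doxycycline schedule will not prevent recombination that happens on plain water.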